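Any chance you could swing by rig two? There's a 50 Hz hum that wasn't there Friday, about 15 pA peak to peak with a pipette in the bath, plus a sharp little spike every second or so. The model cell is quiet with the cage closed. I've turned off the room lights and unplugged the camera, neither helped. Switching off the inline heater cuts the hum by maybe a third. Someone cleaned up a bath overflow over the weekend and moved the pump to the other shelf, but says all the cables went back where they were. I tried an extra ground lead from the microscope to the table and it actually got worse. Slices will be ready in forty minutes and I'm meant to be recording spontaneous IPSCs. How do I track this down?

I can't come over, but my best bet is the perfusion. The spike is probably the pump, and the hum is probably carried in by the fluid lines or a salt bridge left by the overflow. The model cell bypasses the bath, so it would miss both.

Remove the extra ground lead, which probably made a loop. Then watch the trace with a pipette in the bath and the cage closed.

1. Stop the pump, then unplug it. If the spikes stop, it's roller static or dripping. If unplugging cuts the hum, return it to its old shelf and socket.
2. With the heater off, lift the inflow and outflow out in turn. If either matters, route it away from mains cables and add a drip chamber. For persistent spikes, ground a short metal section of the line near the pump.
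3. Check under the chamber and around the heater and stage for damp or salt. Wipe with distilled water, then ethanol, dry thoroughly and check for leaks.
4. Make sure the bath reference is submerged and its connector dry, and swap in a fresh one if the hum remains.
5. Reconnect the heater with its controller outside the cage and only one ground path.

If it's still noisy after twenty-five minutes, switch to gravity feed with vacuum suction, or borrow a rig. Aim for hum below about 2 pA, since 15 pA will hide small IPSCs and a notch filter distorts them.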